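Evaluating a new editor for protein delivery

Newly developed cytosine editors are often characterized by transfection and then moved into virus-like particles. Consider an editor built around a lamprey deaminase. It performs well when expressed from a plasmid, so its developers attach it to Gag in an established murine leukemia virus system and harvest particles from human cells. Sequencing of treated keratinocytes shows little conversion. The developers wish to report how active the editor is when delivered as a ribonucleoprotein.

Such a measurement combines enzyme activity with enzyme supply. Because carrier and cargo form a single polypeptide, the wild-type Gag coding sequence can limit an otherwise well-expressed editor. Adding more particles may not compensate, since poorly filled ones could occupy the available uptake capacity.

The direct test is to rewrite the fusion's Gag in human-preferred codons. Every amino acid is preserved, as are the rest of the construct and the Gag-Pol helper. Original and rewritten versions are produced together and assayed for editor and p30 by ELISA. The ratio of the two distinguishes fuller particles from more numerous ones. Dose curves follow, with a matched-dose comparison at several loci.

A joint rise in cargo and conversion identifies a supply limit. Static cargo prompts checks of fusion expression and the fusion-to-helper ratio, whereas extra cargo without extra conversion directs attention to guide loading, release, repair or catalysis.

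With AncBE4max, recoding can give about twice the packaged editor. Benefits for other editors are unestablished and must be measured. Reported efficiencies should always specify the formulation.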